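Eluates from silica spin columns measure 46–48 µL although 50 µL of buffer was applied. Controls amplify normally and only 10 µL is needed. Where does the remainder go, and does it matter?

The missing 2 to 4 µL stays in the column, and it doesn't matter. The silica membrane holds some liquid in its pores even after spinning, and a little more clings to the retaining ring and tube walls. Recovering 46 to 48 µL from 50 is normal.

That liquid holds only a small share of the DNA, and leaving it behind doesn't lower the concentration of what you collect. Your controls amplify normally and you have enough for four 10 µL reactions, so carry on as you are.

A few adjustments are useful only if your needs change:

- If you need a full 50 µL, apply 55 µL and accept the slight dilution.
- If you want more total DNA, let the buffer stand on the centre of the membrane for a few minutes, then do a second elution into a separate tube so the first stays concentrated.
- If you calculate total yield, multiply the concentration by the volume you actually recovered.

I would only investigate if a column gave much less than its neighbours, which suggests clogging or an incomplete spin, or more than you applied, which suggests wash buffer carryover. After storage, give the tubes a brief spin before opening, as condensation under the lid can hide another few microlitres.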